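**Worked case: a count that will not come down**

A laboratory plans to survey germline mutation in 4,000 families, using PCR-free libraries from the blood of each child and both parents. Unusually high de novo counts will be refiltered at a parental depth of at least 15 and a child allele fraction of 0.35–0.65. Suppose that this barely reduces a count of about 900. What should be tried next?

Each call makes two claims: that something is present in a descendant, and that it was absent from the source. These filters test the second claim only in the material collected. If that material has shed part of its original content, old features appear new, however accurately they are measured.

The vulnerable material here is parental blood. When a clone carrying a deletion dominates it, the surviving chromosome can supply enough reads to pass the depth filter. A child who inherited the missing haplotype carries its variants at fractions near 0.5, so the other filter passes them too. The laboratory would overstate the mutation count and might label a normal parent a hypermutator.

A somatic deletion in a parent's blood is the first suspect at a count near a thousand, although no cutoff is established. Stop tightening thresholds and plot the calls along the chromosomes. If they concentrate in one region, look there for a parent with unusually few heterozygous genotypes and occasional reads bearing the child's alleles. Reduced depth supports deletion, but normal depth leaves copy-neutral loss possible. Then mask the region and recount. If the remainder fits the parents' ages, report no evidence of an elevated germline rate.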